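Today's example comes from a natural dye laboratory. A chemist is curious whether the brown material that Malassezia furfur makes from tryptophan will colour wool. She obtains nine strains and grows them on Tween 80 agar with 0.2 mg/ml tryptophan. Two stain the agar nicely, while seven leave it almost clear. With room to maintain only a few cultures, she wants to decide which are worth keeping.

She should keep all nine for now. With so little tryptophan, that agar can disguise a productive strain. You see, nitrogen is only part of the story: strains differ, and a separate carbon source and sulfate both encourage colour.

Have her compare them on a glucose, salts and lipid medium with 0.5 g magnesium sulfate per litre, no peptone or ammonium, and tryptophan from zero to 0.5 mg/ml. Whatever stays pale gets another chance on peptone-free mDixon. Nobody knows how often the old agar misleads, but these plates will tell her for her own strains.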